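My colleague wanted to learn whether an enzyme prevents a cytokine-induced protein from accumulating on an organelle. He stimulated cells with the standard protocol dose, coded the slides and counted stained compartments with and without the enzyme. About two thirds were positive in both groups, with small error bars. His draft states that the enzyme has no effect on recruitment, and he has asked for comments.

The counting was careful, but it supports only the statement that the positive fraction was unchanged at that dose. Standard doses usually induce strongly and may produce enough target to overwhelm the enzyme. Compartments can also shed much of their protein without turning negative. A baseline of two thirds offers no protection, because that may be the plateau.

I would request two main changes. First, dilute the cytokine in control cells until recruitment is just reliably measurable, which could be several hundredfold below the protocol dose. Precedent is limited, so this window must be found empirically. Compare active enzyme, inactive mutant and vector there, further up the slope and at the standard dose, with target expression checked.

Second, record brightness. Outline compartments using an independent marker, hold exposure constant and below saturation, and subtract background. Show the distributions and calculate 1 − (mean active intensity / mean control intensity) by dose and experiment, with confidence intervals across experiments.

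If intensity is unaffected throughout the responsive range, his conclusion will be well founded.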